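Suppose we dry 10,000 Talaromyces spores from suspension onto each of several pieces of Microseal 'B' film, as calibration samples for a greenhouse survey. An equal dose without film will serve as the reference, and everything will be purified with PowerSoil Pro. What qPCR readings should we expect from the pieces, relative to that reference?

Measured DNA is proportional to spores loaded times the fraction recovered. With perfect doubling, recovery R relative to the reference therefore delays amplification by −log₂(R) cycles. Soaking in acetone or ethanol and extracting the dried residue can, for unknown reasons, push R so low that nothing amplifies. Bead-beating the film itself can give R near one, so expect similar readings, with occasional failures. The data are limited, and other adhesives need their own spike test even if they stay intact. Beat the film directly, and accept readings within about one cycle, or twofold, of the reference.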